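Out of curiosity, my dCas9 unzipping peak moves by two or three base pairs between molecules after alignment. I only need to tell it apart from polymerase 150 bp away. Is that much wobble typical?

Yes, two or three base pairs between molecules is typical for optical unzipping after alignment. Each opened base pair adds roughly a nanometre of extension, so you are seeing only a few nanometres of scatter, which thermal noise, residual alignment error and the randomness of rupture easily explain.

Your 150 bp separation is at least fifty times that, so carry on. Assign peaks with a window of about 20 bp either side of each protein's observed position, using the start of the force rise, which depends less on rupture timing than the maximum does.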